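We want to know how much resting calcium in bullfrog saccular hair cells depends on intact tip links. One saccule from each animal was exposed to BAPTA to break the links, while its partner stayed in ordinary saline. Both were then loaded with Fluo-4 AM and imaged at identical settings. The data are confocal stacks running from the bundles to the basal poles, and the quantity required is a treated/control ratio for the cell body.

A hasty whole-cell average would probably understate the drop. Beneath the cuticular plate, mitochondria and vesicles appear to trap AM-loaded dye, which stays bright after transduction stops.

Write control fluorescence as C + T, the cytosolic and trapped signals. Treatment multiplies only C by r, giving rC + T. Divide by the control and define f = T/(C + T):

measured ratio = f + (1 − f)r.

If half the signal is trapped, a true 0.5 reads as 0.75. Recovering r requires a region where f is near zero, which points to the lower half of the cell. That region still responds, probably because hyperpolarization closes basolateral calcium channels.

Reslice along each cell's long axis and check for saturation. Draw a box from halfway down the soma to just inside the basal pole, then divide its mean intensity by the matched control mean.

This boundary comes from chick, where trapping is inferred rather than proven. Plot bundle-to-base intensity in several frog cells from both groups, and lower the top edge for everyone if puncta extend further.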